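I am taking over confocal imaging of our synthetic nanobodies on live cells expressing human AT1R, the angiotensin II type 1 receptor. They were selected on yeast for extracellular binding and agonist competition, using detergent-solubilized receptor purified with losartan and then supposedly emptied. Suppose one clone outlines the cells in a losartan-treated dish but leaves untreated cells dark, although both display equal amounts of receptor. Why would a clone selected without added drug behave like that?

Some clones from this kind of selection need an antagonist to bind the outer face. Where structures exist, the nanobody reaches into the pocket and touches both drug and receptor, and the receptor contacts alone are too weak to give staining. Mine may bind that way too.

How such clones get through selection is unknown. Leftover losartan, a different conformation in detergent and avidity on yeast are all possibilities, and my images cannot distinguish them.

What I can conclude is that a dark untreated dish says nothing about which face a clone binds. I will image every dark clone at 250 nM with no drug, losartan itself, two other antagonists and angiotensin II, since some need a drug absent from the whole selection. Cells get 10 µM ligand for 30 minutes at 4 °C, then an equal volume of nanobody for an hour. Washes and imaging buffer get 5 µM ligand.

I will compare receptor-expressing cells with identically treated receptor-negative cells, keep every specific binder, and titrate each with and without its drug.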